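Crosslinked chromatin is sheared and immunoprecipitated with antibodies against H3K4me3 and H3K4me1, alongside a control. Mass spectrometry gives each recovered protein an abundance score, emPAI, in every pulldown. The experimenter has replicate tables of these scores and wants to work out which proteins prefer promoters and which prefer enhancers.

A protein is recovered when a fragment it occupies carries the targeted mark. Roughly, then:

Score for a mark ∝ sum over all fragments of (protein occupancy × mark level).

Promoter annotation appears nowhere in this sum. The ratio R = emPAI(H3K4me3) / emPAI(H3K4me1) simply compares the marks across everything the protein covers.

For a protein focused at active promoters, H3K4me3-rich fragments dominate and R exceeds 1. Enhancer fragments pull R downward. This justifies calling proteins by their higher score.

Polycomb proteins, however, spread around repressed or weakly active promoters, where both marks are similarly low. Their sums nearly tie. In embryonic stem cells, PRC2 tends to tip toward H3K4me1, producing a false enhancer call, while PRC1 can tip the other way. Replicates and fellow subunits sum over the same fragments, so their agreement cannot expose the error.

Therefore, average replicates, keep proteins at least fivefold above control, and record R beside each provisional call. Flag every PRC1 and PRC2 subunit as unreliable by identity, and mark other near ties ambiguous. No universal cutoff is established, so choose yours from calls that ChIP-seq contradicts.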